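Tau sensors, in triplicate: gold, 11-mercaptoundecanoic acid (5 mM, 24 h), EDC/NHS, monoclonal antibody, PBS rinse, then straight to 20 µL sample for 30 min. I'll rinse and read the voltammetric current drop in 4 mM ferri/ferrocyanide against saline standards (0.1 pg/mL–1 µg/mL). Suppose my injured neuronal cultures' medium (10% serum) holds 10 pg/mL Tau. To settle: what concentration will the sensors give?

The current falls when material on the electrode hinders ferri/ferrocyanide from reaching the gold. The signal is specific for Tau only if Tau is the only thing that sticks. My preparation has no quenching or blocking step, so remaining NHS esters can couple sample proteins, and uncovered surface can adsorb them.

Would serum add enough to matter? At 10%, it supplies roughly 4 mg/mL protein, several hundred million times the mass of Tau. Thirty minutes is ample for a protein layer to form, and rinsing won't remove it all. The rinse does remove the medium's electrolytes, but the saline standards have no equivalent fouling, so the calibration will count that extra drop as Tau.

The sensors will probably read far above 10 pg/mL, possibly by orders of magnitude or off scale, even with close triplicates. No particular value can be predicted. I'll quench with ethanolamine, block with BSA, prepare standards in the same serum-containing medium, and run medium-only and irrelevant-antibody controls to see whether 10 pg/mL is distinguishable from background.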